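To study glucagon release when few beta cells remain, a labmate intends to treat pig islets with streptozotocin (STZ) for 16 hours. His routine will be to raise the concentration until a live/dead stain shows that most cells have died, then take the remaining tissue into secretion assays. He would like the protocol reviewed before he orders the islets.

Raising STZ until most cells die treats every death as a beta-cell death, and could destroy the alpha cells he needs. Male C57BL/6 mouse islets lose beta cells specifically after 16 hours at 1 mM, yet lose almost everything at 1.5 mM. Pig islets may have a different window, or none.

He should run vehicle and a series of fresh STZ doses, using insulin staining, a fixable viability dye and counting beads to count both living populations against vehicle. Proceed only with a dose that lowers beta cells while sparing the rest, without assuming that depletion is complete.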